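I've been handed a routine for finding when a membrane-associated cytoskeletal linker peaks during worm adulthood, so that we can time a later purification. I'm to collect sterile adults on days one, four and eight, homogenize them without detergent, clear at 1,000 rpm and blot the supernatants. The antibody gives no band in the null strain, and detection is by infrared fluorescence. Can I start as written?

The obvious worry is antibody specificity, but the blank null strain answers that. What bothers me more is that a claim about whole animals will rest on one portion of each sample. If a separation responds to some property that changes across the series, the retained portion will show a trend even when the total is constant. Lipid cleanup does this: the wetter the methanol, the more ceramide escapes into a discarded hexane layer, so identical extracts give different readings.

My discarded layer is the pellet, and age could be what shifts the split. Older worms might have more linker on membranes or in aggregates, or might break less completely. Any of those would fake a decline and make me harvest too early. Less pelleting with age would fake a rise.

For age this is only a suspicion, but between genotypes, 1,000 rpm can change a protein's supernatant signal twofold without any loss from the animal. I'll amend the routine to count that spin as a fractionation. At each age I'll boil about 100 adults in 60 µl of SDS lysis and sample buffer and load about 25 worms' worth uncleared. I'll also homogenize matched animals, check that breakage is comparable, and resuspend each pellet to its supernatant's volume. Equal volumes of those fractions will show where the linker goes, and the uncleared lanes will tell me when it peaks.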